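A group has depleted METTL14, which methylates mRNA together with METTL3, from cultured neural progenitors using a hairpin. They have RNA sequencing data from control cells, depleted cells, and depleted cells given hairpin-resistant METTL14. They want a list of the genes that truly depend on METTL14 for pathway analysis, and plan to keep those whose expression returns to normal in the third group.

Expression reflects assembled enzyme, so for a one-to-one complex:

active complex ≤ min(soluble METTL14, available METTL3).

Knockdown lowers the first term. Adding METTL14 back cannot push activity past the second, and unpaired protein may aggregate or be degraded. Real targets can therefore stay abnormal although METTL3 was never targeted, and the filter would discard them as off-target.

Raise both terms. Sequence depleted cells given both subunits, alongside each alone and the pair without knockdown. Build the list from genes the pair restores. Whether METTL3 actually limits rescue here is what that comparison tests.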